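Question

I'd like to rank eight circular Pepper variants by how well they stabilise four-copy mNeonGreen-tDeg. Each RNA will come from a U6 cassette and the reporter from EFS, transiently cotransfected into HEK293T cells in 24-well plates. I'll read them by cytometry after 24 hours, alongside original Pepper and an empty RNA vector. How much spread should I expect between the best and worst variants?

Best answer

You are looking for differences between variants while one component is in plentiful supply. Abundant molecules often slip past their usual controls, so unlike variants come to look alike. Virologists see this when generous polymerase makes nuclear hepatitis B core mutants resemble the cytoplasmic wild type, possibly by drawing them into packaging complexes.

Your plentiful component is the reporter. Any that survives without binding RNA adds fluorescence to every well, so even a useless variant will look bright, and middling ones may seem interchangeable.

Expect only about twofold between empty vector and original Pepper, with weaker variants presumably squeezed between them. EFS has a moderate reputation, but in these cells it exceeds the range in which tDeg stays dark, probably because degradation can't keep up.

Move the reporter to UbC, where the same two controls lie about tenfold apart. Compare miniCMV too, though it gives nearer sixfold. Keep RNA expression comparable, confirm at 24 hours that the empty-vector cells are nearly dark, and only then rank your variants by their mean fluorescence divided by that control's.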